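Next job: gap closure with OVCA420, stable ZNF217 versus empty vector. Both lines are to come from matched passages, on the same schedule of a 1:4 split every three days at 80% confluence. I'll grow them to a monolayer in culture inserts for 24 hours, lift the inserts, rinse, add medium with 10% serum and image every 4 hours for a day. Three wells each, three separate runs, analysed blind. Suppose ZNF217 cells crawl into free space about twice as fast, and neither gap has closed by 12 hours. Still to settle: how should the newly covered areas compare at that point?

While a gap remains open, newly covered area is edge length multiplied by the distance advanced. With matching inserts and fields, area therefore scales directly with the speed of the front.

The thing to weigh is cell division, since you have 10% serum and ZNF217 might promote growth. Your culture schedule puts a limit on that. Both lines return to 80% confluence three days after a 1:4 split, implying a similar doubling time of roughly 36 hours. Over 12 hours, that adds about 26% more cells in each, and probably fewer in a confluent sheet. Even if the ZNF217 cells doubled in 30 hours, they would add about 32%, leaving only some 5% more cells than the control. That is far too little to create or hide a twofold difference, so I see no need for mitomycin C or serum starvation.

At 12 hours, expect the ZNF217 cells to have covered about twice as much new area as the empty-vector cells. Calculate this as each field's starting gap area minus its remaining area. The ratio will shrink later if the faster gap closes, so 12 hours is a sensible comparison point.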